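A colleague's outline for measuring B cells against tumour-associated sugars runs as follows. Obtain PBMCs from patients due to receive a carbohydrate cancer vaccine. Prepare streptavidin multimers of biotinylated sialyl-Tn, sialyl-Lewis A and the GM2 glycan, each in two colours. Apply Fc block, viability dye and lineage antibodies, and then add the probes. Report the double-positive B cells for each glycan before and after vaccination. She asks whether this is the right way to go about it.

The outline needs a stricter gate and one pilot. All three glycans contain sialic acid, so receptors other than the B cell receptor might capture them. This is known for group B Streptococcus capsule multimers on human PBMCs, where Siglecs, especially Siglec-9, partly explain B cells that bind several probes despite dual labelling. Neither that problem nor its remedy can be assumed for these glycans.

Count a cell towards a glycan only if it shows that glycan's two colours and no other probe colour. Tabulate cells binding several glycans separately, as the proposed gate would credit them to each one.

For the pilot, take three portions of one sample after surface staining. Give them buffer, 10 µg/mL isotype control or 10 µg/mL anti-Siglec-9, then add the probes. Compare multi-glycan and exact-pair counts, bearing in mind that the latter may stay unchanged. If multi-glycan cells decline only with anti-Siglec-9, include the block. A matching decline with isotype suggests a non-specific effect, and no decline leaves the source open. In either of those cases, omit the block and proceed with the exact-pair gate.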